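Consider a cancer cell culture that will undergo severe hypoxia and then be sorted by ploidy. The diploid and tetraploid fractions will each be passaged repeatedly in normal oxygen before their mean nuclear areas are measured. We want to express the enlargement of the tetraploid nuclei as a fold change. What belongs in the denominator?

Let normal area be N, exposed tetraploid area aN, and exposed diploid area bN. Dividing the siblings gives a/b, which equals a only when b is 1.

In one Ewing sarcoma line, b starts near 1 but approaches a after 6–10 passages, for unknown reasons, so the enlargement cancels. Never-hypoxic diploids remain at N. Other lines need checking.

Therefore, sort an unexposed culture too, and measure every fraction after sorting and again at use. Confirm that the passage-matched, never-hypoxic diploids have stayed stable, and divide by their area.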